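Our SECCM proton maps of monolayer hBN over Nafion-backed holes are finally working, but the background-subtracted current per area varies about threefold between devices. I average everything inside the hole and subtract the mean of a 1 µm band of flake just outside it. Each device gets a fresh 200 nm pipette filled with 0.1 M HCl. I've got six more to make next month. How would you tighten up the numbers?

I'd first check the background subtraction, using the maps you already have. Your 1 µm band may contain real signal that differs between devices, because the meniscus can overlap the active rim and an occasional wrinkle can carry protons from the supported flake to a hole, probably through water beneath the fold. Plot the band on a log scale and look for lines of active pixels leading to this hole or a neighbour. Then use the median of flat flake away from wrinkles and rims, checked against the current with the pipette retracted.

If the band is quiet, or its mean is tiny compared with the hole current, subtraction can't explain a threefold spread. That leaves three main causes, likeliest first:

- The flakes differ in wrinkling and strain. A few hot pixels can dominate a mean, so report the active fraction and separate medians for wrinkles and smooth regions, identified by AFM after Nafion coating. Treat a rim one probe diameter wide separately. If the smooth regions agree between devices, much of your spread is real.
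- The pipettes wet different areas. Diameters of 150 and 260 nm already give a factor of three. Record each pipette's resistance in 0.1 M HCl, accept those within about 10% of your target, and check tips or footprints by SEM. Divide mean pixel current by wetted area, since pixel area only reflects your step size.
- The Nafion varies in hydration or contact. Keep the casting recipe, equilibration time, temperature and humidity fixed. Drift during a scan suggests changing hydration, while dead patches suggest poor contact.

The quickest way to separate probe from sample is to scan one hole with three pipettes, then two devices with one pipette, returning to the first hole to check drift.

For the next six, keep the bias, dwell and averaging window identical, map at least three holes per device where available, and treat devices as your replicates. Keep an existing device as a reference and scan it with every new pipette. If absolute values still wander, you can report ratios to that reference.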